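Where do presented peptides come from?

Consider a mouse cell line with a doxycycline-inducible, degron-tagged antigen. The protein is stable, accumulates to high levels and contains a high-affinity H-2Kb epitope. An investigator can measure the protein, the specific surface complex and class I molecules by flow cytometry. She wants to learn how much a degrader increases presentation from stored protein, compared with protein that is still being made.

The comparison depends on choosing the right reference. Total Kb seems natural, since one epitope looks negligible among thousands. However, class I molecules need peptides for efficient export and stability, and suitable peptides appear to be limiting. Destroying a large antigen store can thus raise total Kb. Dividing by it shrinks induction by the same factor, and because that factor may differ between conditions, it can distort the comparison itself.

1. For stored antigen, induce expression, withdraw doxycycline and confirm that the transcript has fallen before adding degrader. For new synthesis, start induction and degradation together.
2. Give each arm a vehicle control. Include parental cells and cells with untagged antigen, whose abundance and presentation should not respond.
3. Sample from about 30 minutes to a day. Presentation can peak near two hours and fade as the store empties.
4. Measure antigen, specific complex, total Kb and total H-2Db, which does not bind this epitope. Use allotype-specific antibodies.
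5. Subtract the fluorescence of stained antigen-free cells from the complex signal. For each arm and time, calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). Each percentage describes its own arm, so the two need not sum to 100.
6. Report allotype totals separately and examine their pattern. A rise in Kb alone, confined to cells with degradable antigen, supports increased peptide supply and is no reason to discard the experiment. A rise in parental cells indicates an antigen-independent drug effect. If both allotypes rise only in expressing cells, consider additional epitopes or consequences of losing the target.

Rising totals have been demonstrated in only one macrophage line with a strong model epitope, and peptide limitation is inferred from that pattern. Totals may stay flat with scarce antigen, weak binding or an already saturating peptide supply, so they must be measured in each system.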